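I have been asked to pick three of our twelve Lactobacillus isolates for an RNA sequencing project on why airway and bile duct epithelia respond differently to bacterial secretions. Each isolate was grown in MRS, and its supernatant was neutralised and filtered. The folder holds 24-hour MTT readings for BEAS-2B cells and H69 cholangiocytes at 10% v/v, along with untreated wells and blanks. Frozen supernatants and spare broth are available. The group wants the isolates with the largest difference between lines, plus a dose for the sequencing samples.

Before ranking anything, I need to know how much of that difference belongs to the bacteria. MRS itself can halve the BEAS-2B signal at roughly 3% within a day, whereas H69 needs around ten times as much. At 10%, every isolate could look selective for airway cells, and we would pay to sequence broth injury. Adding a 10% broth control would not repair the ranking, since I would be dividing by a signal close to background. Neutralisation does not remove this toxicity either.

So the shortlist waits on new plates.

1. I will titrate uninoculated, pH-matched MRS on both lines, with the medium, cell density and exposure planned for sequencing. Longer exposure lowers tolerance, so the time point must be settled first.

2. For BEAS-2B, I will mix 80 µL of broth with 1,920 µL of medium to make 4%, then pass 1 mL into 1 mL six times, ending at 0.0625%. H69 gets the same doses plus higher ones towards 40%. Every supernatant is diluted identically.

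3. I will calculate viability as 100 × (treated − blank)/(untreated − blank). Each line's ceiling is the highest broth dose leaving about 90%. For BEAS-2B, that may be under 1%.

4. Below both ceilings, I will divide supernatant viability by matched broth viability, and also plot both against untreated cells. Overlapping curves show no toxicity beyond the broth's.

5. I will rank isolates by how much that ratio differs between lines at one shared dose, which becomes the candidate sequencing dose. The old 10% readings remain only as a reference.

If nothing separates from broth, I will report that MTT supports no shortlist. Diluting a 10 kDa retentate in RPMI would permit more exposure, but it discards small metabolites and so changes our question. The tolerance figures have a narrow evidence base, so our own titration decides the dose.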